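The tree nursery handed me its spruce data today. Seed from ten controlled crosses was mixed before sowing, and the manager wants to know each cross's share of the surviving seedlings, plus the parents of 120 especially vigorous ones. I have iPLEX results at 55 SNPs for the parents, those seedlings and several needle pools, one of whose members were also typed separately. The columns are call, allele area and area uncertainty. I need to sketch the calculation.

These numbers come from software measuring two peaks in a mass spectrum, one per allele. Even an absent allele often gets some area, probably from the baseline. Raw ratios would therefore smear my homozygotes toward the middle, especially in weak reactions.

So my most important move is to use the uncertainties in the signal itself: x = area_A − uncertainty_A and y = area_B − uncertainty_B, for trees and pools alike. A false peak can largely vanish, while a heterozygote's two real peaks keep nearly the same balance.

I'll mark assays missing where x + y is under about 3, tuning that by looking at uncalled assays and keeping those with adequate signal. After zeroing leftover negatives, I'll take p = atan2(y, x)/(π/2) in radians.

All called individuals then give me a mean and standard deviation for each genotype at each SNP. Subtraction has only thin support, so I'll plot sqrt(x² + y²) against p with and without it. For each individual, the three normal densities at its p, divided by their sum, supply genotype probabilities for parentage.

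The pools need all three means. If BB trees average 0.75, a pure BB pool will read there too, and a heterozygote correction won't bring it to 1. I'll interpolate linearly through (mean_AA, 0), (mean_AB, 0.5) and (mean_BB, 1), clamping outside.

Next I'll fit pool frequencies to each cross's parental mean frequencies by nonnegative least squares and rescale the contributions to total one. Each SNP's weight will be the squared Welch t-statistic between the clusters bracketing the pool, since better separation predicts smaller errors. With 55 SNPs, the shares will be rough.

Finally, I'll check the pool with known members, watching for erased rare alleles, and repeat parentage with a 1% genotype error rate. Tight clusters can let one conflicting SNP overturn an assignment. Neither error model is clearly better, but I'll allow for error if heterozygotes sometimes lose a peak.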